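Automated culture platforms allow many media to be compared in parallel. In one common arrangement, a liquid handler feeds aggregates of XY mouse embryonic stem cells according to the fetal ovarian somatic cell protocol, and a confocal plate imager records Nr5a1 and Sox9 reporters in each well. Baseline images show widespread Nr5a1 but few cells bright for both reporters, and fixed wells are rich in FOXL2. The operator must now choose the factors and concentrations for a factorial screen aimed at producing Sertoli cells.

Build the screen around a reference well that receives **20 μM IWR1, 20 ng/mL BMP4 and 2 ng/mL FGF9 on day 4** after aggregation. Inhibiting WNT in this way is enough to redirect the cultures toward Sertoli-like cells. Pair it with a well lacking only IWR1, and preferably use 10% KnockOut Serum Replacement in both.

A grid of rising FGF9 against falling BMP4 looks sensible but omits the decisive factor. FGF9 does not stand in for a WNT inhibitor. BMP4, although pro-ovarian in embryos, is compatible with Sertoli-like differentiation here and should be held constant. Likewise, retain the initial CHIR99021 that induces Nr5a1.

Concentration ranges also matter. An inhibitor library dispensed at 2 μM would test IWR1 tenfold below its established level and might miss it. Because the lowest effective concentration is undetermined, every dilution series should include 20 μM.

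Schedule the final imaging for about day 8. Score cells bright for both reporters, then verify promising wells with AMH and PAX8 antibodies, since supporting-like cells expressing Pax8 can inflate a Sox9 count.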